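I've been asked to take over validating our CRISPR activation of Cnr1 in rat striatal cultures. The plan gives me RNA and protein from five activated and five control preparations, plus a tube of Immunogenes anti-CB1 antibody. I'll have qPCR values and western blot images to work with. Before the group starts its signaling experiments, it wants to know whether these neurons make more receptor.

Normally I'd quantify the strongest band, but that could miss a response confined to a weaker one. In mouse cortical cultures, Cnr1 activation raises this antibody's faint 45 kDa band roughly two- to fivefold, with no clear change in the dominant 33 kDa band. Not every lab gets the same result, and it isn't established in rat, so I need to look at my own samples. Measuring the bands individually costs me very little.

I'll confirm the mRNA increase first. Then I'll blot twofold dilutions of both kinds of lysate to find where each band is linear, since a saturated band can look constant. For every band, I'll divide by β-actin and then by the control mean of that same ratio. My table will list each fold change by apparent mass, including the flat ones.

If the bands rise by the same factor, ordinary quantification will do. If just one rises, I'll confirm it with a second antibody or an agonist response. If none does, I'll try another antibody before calling the protein unchanged.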